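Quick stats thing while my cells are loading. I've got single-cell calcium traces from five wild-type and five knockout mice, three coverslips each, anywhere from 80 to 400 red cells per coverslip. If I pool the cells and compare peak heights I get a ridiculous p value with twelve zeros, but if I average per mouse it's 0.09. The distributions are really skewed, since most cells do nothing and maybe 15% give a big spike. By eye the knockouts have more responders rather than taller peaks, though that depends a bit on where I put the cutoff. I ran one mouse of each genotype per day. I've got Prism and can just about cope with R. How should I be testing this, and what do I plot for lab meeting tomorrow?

Compare the fraction of responders per mouse, paired by day. The pooled p value treats cells as independent animals, while mean peak height dilutes your effect with silent cells.

1. Set one cutoff without looking at genotype, such as five standard deviations of baseline noise above baseline.
2. Calculate percent responders per coverslip, then average the three for each mouse.
3. Run a paired t test in Prism on the five pairs, and report the difference with its 95% confidence interval. Skip Wilcoxon, which cannot reach two-sided p below 0.05 with five pairs.
4. Repeat for median peak height among responders only.

For tomorrow, plot percent responders as ten dots with lines joining each day's pair, and coverslips as faint points behind. Add the same plot for responder height, a few example traces, and responder fraction against cutoff with one curve per mouse. That last panel shows whether your conclusion depends on the threshold.

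For the paper, you can model counts per coverslip with lme4, giving every mouse and coverslip a unique ID:

`glmer(cbind(responders, nonresponders) ~ genotype + (1|day) + (1|mouse) + (1|coverslip), family = binomial, data = d)`

Since you chose this endpoint after seeing the data, call it exploratory, and use the effect and its spread to size the next cohort with the cutoff fixed.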